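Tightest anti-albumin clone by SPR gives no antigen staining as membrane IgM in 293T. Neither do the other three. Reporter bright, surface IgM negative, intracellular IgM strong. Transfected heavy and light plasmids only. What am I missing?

You're missing CD79a and CD79b (Igα and Igβ). 293T cells express neither, so membrane IgM stays in the ER.

- Cotransfect both, ideally from one 2A-linked plasmid matching your constant region's species. Start with equal masses of heavy, light and CD79 plasmids, and stain at 48 hours alongside a known good BCR.
- If surface IgM stays low, check light chain expression, then try a BCR-negative B cell line that retains CD79.
- For binding alone, membrane IgG is a useful alternative because it generally reaches the surface without CD79.

Once IgM appears, wash and stain without BSA or serum, since bovine albumin will compete if your clones cross-react. In that case, also culture overnight in albumin-free medium. Compare antigen binding at matched surface IgM. Clones within severalfold by SPR may rank differently as BCRs, so titrate albumin and measure dissociation on cells for all four before choosing one.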